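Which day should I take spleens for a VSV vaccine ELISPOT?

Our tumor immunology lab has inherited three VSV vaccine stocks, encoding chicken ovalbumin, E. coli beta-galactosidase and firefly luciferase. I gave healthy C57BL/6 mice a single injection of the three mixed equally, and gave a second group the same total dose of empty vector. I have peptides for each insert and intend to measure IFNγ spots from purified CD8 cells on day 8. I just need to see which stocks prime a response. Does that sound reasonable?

CD8 responses to a tumor self-antigen delivered by VSV can keep building from day 10 to day 30, a period when antiviral responses are shrinking. With the dose shared among pooled vectors, such an antigen can look negative early and turn positive later. That is why a self-antigen screen in tumor-bearing mice deserves a late deciding harvest. The evidence is narrow, and the proposed reasons, including scarce precursors and ongoing stimulation by the tumor, remain unproven.

Your inserts, though, come from a chicken, a bacterium and an insect, and your animals are healthy. The mice have no self-tolerance to these proteins and no tumor supplying antigen. Expect an ordinary acute response, peaking at roughly a week and then contracting. Waiting a month would probably just give you fewer spots.

Go ahead on day 8. Include unstimulated wells and a VSV peptide as a positive control. Subtract unstimulated spots from stimulated spots, multiply by 10^6, and divide by the CD8 cells plated. Then compare each insert's result with the empty vector group.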